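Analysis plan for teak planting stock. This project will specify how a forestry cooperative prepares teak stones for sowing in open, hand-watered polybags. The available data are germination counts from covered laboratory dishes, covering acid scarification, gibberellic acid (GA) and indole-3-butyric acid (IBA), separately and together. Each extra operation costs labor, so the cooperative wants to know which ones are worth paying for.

We recommend eliminating no operation until the full combination has been tested in normally watered polybags. Dishes retain chemicals and stay wet, so they can flatter GA alone and penalize combinations that succeed in draining soil. This reversal is known from one other species, and its cause is unconfirmed, so teak needs its own check.

Dish counts will guide doses and will be examined by combination, because averages can conceal opposing effects. Six randomized arms of about 70 stones will follow: untreated, acid, GA, IBA, acid with GA, and all three. Acid exposure, calibrated for teak, will come first, followed by neutralizing, washing and drying. The GA soak and further drying will precede IBA dusting.

The outcome will be the proportion of sown stones bearing a live seedling after at least two months, extended while emergence continues. A binomial model will include treatment, setting and their interaction, with selection based on the polybag contrasts. Comparing acid plus GA against all three will show whether IBA earns its cost. Total failure will prompt a viability test.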